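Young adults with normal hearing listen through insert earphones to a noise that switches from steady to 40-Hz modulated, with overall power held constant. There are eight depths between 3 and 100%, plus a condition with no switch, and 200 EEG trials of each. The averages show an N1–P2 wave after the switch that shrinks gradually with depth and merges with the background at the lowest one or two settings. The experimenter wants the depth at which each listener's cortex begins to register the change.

These listeners hear acoustically, and their change responses are graded across most of the depths. In cochlear-implant users, that response usually disappears below full depth despite continued encoding, leaving too few points for a curve. One then needs the 40-Hz steady-state response, verified as neural by its phase delay. Here the points exist, so the ordinary growth-curve fit applies, and it can be derived as follows.

1. Write trial i at depth d as xᵢ(t) = r(d,t) + nᵢ(t), where r is the response locked to the switch and n is background EEG with standard deviation σ.

2. Because r is slow, filter at about 1–30 Hz, subtract the pre-switch baseline and reject trials containing blinks or movement.

3. Average the N remaining trials. The response repeats while the background is roughly independent between trials, so r is preserved and the noise falls to σ/√N, about a fourteenfold reduction for 200 trials.

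4. Measure the amplitude A as P2 minus N1 at a frontocentral channel, using the same search windows throughout.

5. Picking peaks yields a positive amplitude even from noise. Therefore, resample the no-switch trials, measure their averages identically, and take the 95th percentile as the criterion c.

6. Larger changes evoke larger responses, so approximate the rising part of the curve by A = a + b·log₁₀d. Fit it to the depths with clear responses, leaving out any plateau, and inspect the residuals for curvature.

7. Threshold is the depth at which the response reaches the criterion. Setting A = c gives d = 10^((c−a)/b).

8. Resample trials and repeat the fit to obtain a confidence interval. Check that the estimate lies near the depths where the wave fades from view.

Report this value as the threshold of the cortical change response. Whether it matches what the listener can hear is a separate question that requires a behavioral test.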